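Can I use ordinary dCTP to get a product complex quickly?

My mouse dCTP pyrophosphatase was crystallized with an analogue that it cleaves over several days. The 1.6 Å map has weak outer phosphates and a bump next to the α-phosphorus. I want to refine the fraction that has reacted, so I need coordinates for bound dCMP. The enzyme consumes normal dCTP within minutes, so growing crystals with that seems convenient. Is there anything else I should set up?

Yes, set up more of the original analogue drops and let them grow old. With dCTP, the reaction ends before crystals form, so the phosphate can adopt a relaxed pose, just as soaked dCMP can. Cleavage within the lattice can instead leave it in its freshly inverted position, even once the metal and leaving group are no longer seen. That puts an oxygen on the attack axis, where your bump may lie. A relaxed model would miss it and tempt you to build five-coordinate phosphorus.

Don't replenish the analogue. Assay drops for the first-order rate constant k, then harvest before, around and after 3/k. You want omit density for an intact monophosphate with nothing at the β and γ positions. Starting without ligand, build that product in several crystals.

Transfer it to your mixed dataset at occupancy 1 − q, with substrate at q and both phosphates tetrahedral. The outer phosphates give q if they leave after cleavage.

The pose difference is documented for only one dUTPase, so compare a dCMP soak. Should they match, use either.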